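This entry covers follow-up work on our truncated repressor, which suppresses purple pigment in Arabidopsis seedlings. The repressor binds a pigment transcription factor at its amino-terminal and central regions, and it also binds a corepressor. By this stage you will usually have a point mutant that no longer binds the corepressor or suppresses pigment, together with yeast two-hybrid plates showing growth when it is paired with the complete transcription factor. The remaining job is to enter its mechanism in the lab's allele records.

Leave the mechanism field empty for now. One working contact can switch on the yeast reporter, so a mutant that has lost the other may grow just like wild type.

1. Pair the wild-type and mutant repressors with three prey: the complete factor, the factor without its amino-terminal region, and the factor without its central region. Spot serial dilutions, include empty vectors, and check expression by blot. This is the deciding step, because each deletion makes growth depend on the one remaining contact. A deletion is informative only if the wild-type repressor still interacts with it.

2. Give the bait the same boundaries as the repressor expressed in seedlings. A mutation can be selective in one fragment and damaging in another.

3. Disable each factor-binding surface of the repressor in turn, and score pigment. This identifies the contact that suppression needs. Continued suppression does not implicate the corepressor, since the other surface is still available.

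4. Score a truncation series for factor binding, corepressor binding and pigment suppression. Measure all three, because a piece can bind without suppressing. One that suppresses without binding the corepressor weighs against simple corepressor titration, though longer versions may still use it.

5. In plants lacking the native factor, compare the complete factor with a version missing the suspected region, each with and without repressor. Resistance supports a role for that region, provided the plants make measurable pigment to begin with. Also check an unrelated gene controlled by the same corepressor, to reveal general disruption.

6. Fill in the record. Credit the corepressor interaction only if both contacts passed step 1. If one failed, enter "Corepressor binding and one factor contact were both lost, and suppression may need either or both." If step 1 is unfinished, enter "Suppression requires this residue, and the mechanism is unknown." Do not infer affinity or direct contact from colony growth.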